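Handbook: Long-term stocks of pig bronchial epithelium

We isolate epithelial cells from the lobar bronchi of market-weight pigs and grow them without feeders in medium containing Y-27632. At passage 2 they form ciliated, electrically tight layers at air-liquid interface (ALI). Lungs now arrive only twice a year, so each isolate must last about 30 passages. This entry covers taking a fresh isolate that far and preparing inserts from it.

1. **Expand at 2% O₂ from the day of isolation**, with 5% CO₂, balance nitrogen, humidified at 37 °C. This matters most. Cells expanded in ambient oxygen look equally healthy, but by about passage 30 they almost always detach at ALI. Lowering oxygen then will not rescue them.
2. Use collagen I and 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632, which sustain prolonged growth. Mixed morphologies are normal until passages 10 to 13.
3. Bank periodically, because nobody knows at which passage failure begins.
4. Seed inserts at 200,000 cells/cm². Allow two to four days for confluence, then supply differentiation medium from below only.
5. **Differentiate at ambient oxygen, keeping Y-27632.** Late-passage layers generally develop gaps without it.
6. Follow each donor's pilot inserts for at least three weeks, since initial confluence predicts nothing. Calculate resistance as (sample ohms − blank ohms) × membrane area, and stain separately for cilia and mucins.

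Always run the pilots, because the evidence is limited and 2% is not a proven optimum.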